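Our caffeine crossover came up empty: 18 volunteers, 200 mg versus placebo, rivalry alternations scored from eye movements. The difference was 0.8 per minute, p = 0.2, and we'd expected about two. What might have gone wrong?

Possibly nothing went wrong, and the study was too small for a modest effect. Your numbers imply a standard error of about 0.6 and a 95% interval of roughly -0.5 to 2.1 per minute, which includes zero and, just barely, your prediction. You had good power for a measured effect of two, so my bet is that the true one is smaller.

Two things could also have diluted it. The first is dosing. Check that testing began about 45 to 60 minutes after the capsule and that people abstained for 12 to 24 hours, since a morning coffee on placebo day narrows the contrast. Saliva samples would confirm this next time.

The second is scoring. A detector that misses a share of switches, brief or not, will hide that share of any speeding, and caffeine can affect eye movements themselves. Compare slow-phase gain and lost data between conditions, hand-score a few runs blind, and try lighter smoothing if misses cluster around short periods. Regress detected on true rate in slow and fast replays with physical reversals. If errors match across conditions, divide your difference and interval by that slope, though this won't make it significant. Add session order to the model too, since practice can shift rates.

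If those checks are clean, report the estimate and interval as inconclusive. Detecting 0.8 per minute with 80% power would take about 80 people at your current variability. A familiarisation visit, longer recordings and a baseline before each dose may bring that down.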